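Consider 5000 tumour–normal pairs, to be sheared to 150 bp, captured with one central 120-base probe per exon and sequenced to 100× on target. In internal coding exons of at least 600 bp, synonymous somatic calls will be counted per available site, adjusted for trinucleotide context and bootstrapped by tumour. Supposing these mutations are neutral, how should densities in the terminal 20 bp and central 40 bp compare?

Neutrality leads me to expect equal mutation densities after context adjustment, but I am counting calls, so I need to ask what each step does to the two windows.

Shearing makes fragments short enough to sequence, and it also limits how far captured DNA extends from a probe. The probe enriches an exon, but only the part attached to sequence it can bind. In a 600 bp exon, a central 120-base probe leaves 240 bp on each side, so the terminal 20 bp begin 220 bp beyond its edge. A 150 bp fragment cannot span that gap, let alone overlap enough to hybridise. Longer exons are worse.

Could unusually long fragments or off-target reads rescue the ends? I would need fragments of roughly 280 bp or more, suitably placed, and those should be a small minority. The centre will receive about 100×, while the ends will probably receive zero to a few reads, too few for somatic calling. If an available site means any possible synonymous change, these unread sites stay in my denominator. Context adjustment cannot restore them, and bootstrapping 5000 tumours only makes the artefact precise.

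I therefore expect terminal call density to be far below central density, probably near zero, despite equal true rates. If available means adequately covered, almost no terminal sites will qualify and the comparison will be essentially undefined. To recover equality, I would tile probes across the exon boundaries or use whole genomes, then compare at matched depth.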